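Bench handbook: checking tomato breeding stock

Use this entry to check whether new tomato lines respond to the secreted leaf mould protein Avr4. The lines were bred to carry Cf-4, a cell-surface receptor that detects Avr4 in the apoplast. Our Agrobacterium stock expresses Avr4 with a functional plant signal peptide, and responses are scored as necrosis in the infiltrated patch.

1. Confirm where recognition happens. Intracellular receptors call for full-length and staggered truncated effectors, because either removing too much or retaining the signal peptide can hide a response. Cf-4 detects its target outside the cell, so that panel is unnecessary.
2. Use the existing construct unchanged, because its signal peptide delivers Avr4 to the right compartment.
3. Infiltrate it beside empty vector, including plants with and without Cf-4, to separate recognition from background damage.
4. Score as usual, since reproducible necrosis specific to Avr4 identifies a responsive line.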